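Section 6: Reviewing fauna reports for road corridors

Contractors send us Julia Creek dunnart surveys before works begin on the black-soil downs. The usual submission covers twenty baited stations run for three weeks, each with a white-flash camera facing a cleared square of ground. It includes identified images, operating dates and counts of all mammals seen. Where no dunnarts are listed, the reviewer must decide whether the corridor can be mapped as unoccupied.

A quick sign-off could map occupied habitat as empty, because abundant pictures of other small mammals make a survey look thorough. For this dunnart, such cameras may need about ten nights to match one box-trap-night.

1. Request dunnart detection data for the same setup at occupied sites. Records of other species, including other dunnarts, cannot show that this one approaches it.
2. Have the contractor check locally by alternating cameras and box traps, withdrawing camera bait for trapping. Labs have had mixed outcomes, so the difference may not hold here.
3. Divide independent target events by working nights to find p, then calculate P = 1 − (1 − p)^n. With n = 420 and p near one in 2,000, expect to miss residents about four times in five.
4. Repeat using Poisson limits and including ambiguous images, since small counts make P unstable.
5. Return reports with low P as inconclusive. They establish neither absence nor rarity.
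6. Request box trapping unless rats are saturating traps. Probability C requires ln(1 − C)/ln(1 − p) trap-nights, roughly 900 for 99% with box traps. Distribute these among sites and sessions, because patchy populations are easier to miss.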